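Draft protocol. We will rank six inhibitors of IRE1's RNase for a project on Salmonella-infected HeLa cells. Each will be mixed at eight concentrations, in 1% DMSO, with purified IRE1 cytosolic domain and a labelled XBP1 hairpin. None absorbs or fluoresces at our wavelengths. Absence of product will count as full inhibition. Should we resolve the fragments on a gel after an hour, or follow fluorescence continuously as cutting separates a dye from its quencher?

Comments. Equating no product with no activity is risky whenever the signal needs a further reaction, which could fail independently. In infected cells, XBP1 splicing can stay flat while IRE1 signals through its kinase, perhaps because the ligase RTCB is depleted. Reports conflict, so that needs testing in any infection experiment.

In your tubes, though, nothing has to be rejoined. Both methods detect the cut itself, so no ligase control is needed. Choose fluorescence, because it gives initial rates, whereas a single endpoint can hide differences once substrate runs low.

1. Include DMSO-only and enzyme-free wells.
2. Record fluorescence and fit the early, linear portion.
3. Subtract background, normalise to DMSO, and rank the compounds by half-maximal inhibitory concentration.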